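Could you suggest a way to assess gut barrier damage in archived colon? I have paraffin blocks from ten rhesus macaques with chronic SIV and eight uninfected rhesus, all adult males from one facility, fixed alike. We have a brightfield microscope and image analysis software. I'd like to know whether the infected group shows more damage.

The usual choice is to stain the lamina propria for lipopolysaccharide (LPS) and myeloperoxidase (MPO). Because these are indirect measures, I first ask whether anything besides damage could separate the groups. In ion-conductance microscopy, for instance, a layer can look too thick merely because its charge differs from that of its support.

The gut equivalent is a difference in normal staining between species. Healthy African green monkeys can stain like chronically infected rhesus while having intact epithelium and almost no LPS in peripheral nodes. But that confusion requires different baselines, and all your animals are rhesus, in which increases in these markers are useful signs of damage.

So go ahead. Stain both groups together for LPS-core and MPO, and photograph 9–12 fields per animal at 200×. Calculate 100 × positive area / tissue area, average within each animal, and compare the groups directly. Read higher values in the infected group as evidence of damage.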